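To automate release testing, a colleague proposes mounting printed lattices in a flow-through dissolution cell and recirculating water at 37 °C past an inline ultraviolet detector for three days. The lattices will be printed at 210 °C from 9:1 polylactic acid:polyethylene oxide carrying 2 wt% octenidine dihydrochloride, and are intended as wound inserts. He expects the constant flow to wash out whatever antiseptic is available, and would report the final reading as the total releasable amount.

Put 2 wt% Tween 20, a surfactant, in the reservoir for the releasable-drug measurement. When shaken in water, prints of this blend made at 210–220 °C release almost no octenidine, whereas in Tween they release nearly all of it within three days. Flow could change the timing, but he cannot count on pumping to close that gap. A flat water trace could pass for an exhausted lattice while most of the drug remained inside.

He should set up the work as follows.

1. Dissolve 20 g of Tween 20 in 980 g of water. Also prepare a surfactant-free medium relevant to wounds. These prints lose only about a tenth or less of their drug to culture media, and Tween is not an established predictor of wound delivery.
2. Weigh matched lattices, taking 2% of each mass as the drug load. Shake each in 20 mL of water, Tween solution or the wound medium at 37 °C for 72 hours, as a reference for the flow cell.
3. Read absorbance at 280 nm, with standards in each liquid and drug-free lattices as blanks. Calibrate the inline detector in the same way.
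4. Calculate released fraction as concentration × volume / drug load, adding back any drug removed in samples. For the flow loop, count the liquid in the cell and tubing too.
5. Compare the liquids. Good release in Tween alone confirms the choice, while good release in both water and Tween allows water. If both give little, extract the spent lattice to learn whether the drug was retained or lost.
6. Before stating that solubility does not limit release, heat some drug to mimic printing and measure its solubility in each liquid at 37 °C. The volume must be at least 3 × drug load / solubility. If it falls short, try a larger volume first. If it is sufficient and release remains low, investigate the polymer.

He should book the flow cell for Tween and wound-medium runs and report the two curves separately.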